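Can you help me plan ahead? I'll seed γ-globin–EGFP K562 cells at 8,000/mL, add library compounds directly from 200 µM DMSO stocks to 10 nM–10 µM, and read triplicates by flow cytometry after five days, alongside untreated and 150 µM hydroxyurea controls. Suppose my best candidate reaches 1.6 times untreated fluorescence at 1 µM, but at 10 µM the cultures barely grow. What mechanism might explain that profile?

Before assigning a mechanism, look at what goes in with the compound. Reaching 10 µM from a 200 µM stock is a 1-in-20 dilution, so those wells contain 5% DMSO. K562 cells generally tolerate a few tenths of a percent, but growth suffers at roughly 1 to 2%, and five days at 5% should arrest or kill most of them. The compound could be toxic too, but these wells cannot show that.

Your 1 µM wells contain 0.5% DMSO. Cells should grow there, but that much solvent can shift erythroid differentiation and globin expression, and an untreated control does not account for it. The other compounds at 1 µM provide a useful stand-in: if most sit near untreated fluorescence, DMSO alone does not explain your 1.6-fold rise. Mild growth slowing could also enlarge cells and let EGFP accumulate, so check counts and scatter at that dose.

The likeliest explanation for the poor growth at 10 µM is solvent toxicity, and I would expect it across essentially the whole library. The 1 µM signal may be real induction, but the profile gives no grounds for proposing a hydroxyurea-like cytostatic mechanism or a narrow therapeutic window. Make 10 mM stocks and hold DMSO at 0.1% at every dose, including vehicle and hydroxyurea controls. If you only have 200 µM stocks, stop at about 1 µM and match all wells to 0.5% DMSO. Then confirm any increase over vehicle by measuring γ-globin mRNA.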